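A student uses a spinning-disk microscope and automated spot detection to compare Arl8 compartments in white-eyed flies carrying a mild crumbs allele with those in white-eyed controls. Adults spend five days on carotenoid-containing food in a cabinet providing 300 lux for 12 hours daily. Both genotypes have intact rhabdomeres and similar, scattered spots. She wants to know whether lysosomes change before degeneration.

The controls lack their normal Arl8 rows, so what should she suspect? She should suspect insufficient light. Rows appear reliably only with bright days, and the mutant phenotype also needs light, so her negative may be false.

What should she change? She should repeat with 12-hour days at 2,100–2,500 lux and dark nights, which leave this mutant intact for ten days. She should confirm control rows before comparing spots.

Would those settings suit other mutants? Each needs a brightness and duration pilot with rhabdomere checks, because some degenerate at 1,200–2,000 lux despite dark nights.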